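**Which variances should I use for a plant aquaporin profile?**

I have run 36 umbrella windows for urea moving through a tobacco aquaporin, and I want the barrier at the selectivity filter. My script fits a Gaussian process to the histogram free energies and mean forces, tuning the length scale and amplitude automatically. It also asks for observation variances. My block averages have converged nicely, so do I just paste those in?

**Best answer:** Pasting them in could give you false barriers along the pore. Block averages omit the kernel's mismatch with the real profile, so the length scale may collapse to absorb it.

Make the observation covariance K + blockdiag(σf²I, σd²I), where K covers values and derivatives, σf is shared by histogram values and σd by forces. Sample both unknowns alongside your two kernel parameters, using broad priors on their logarithms and a leave-one-out score with window offsets marginalized. Expect them to exceed your block errors. Validation is still limited, so check well-sampled stretches against weighted histograms.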